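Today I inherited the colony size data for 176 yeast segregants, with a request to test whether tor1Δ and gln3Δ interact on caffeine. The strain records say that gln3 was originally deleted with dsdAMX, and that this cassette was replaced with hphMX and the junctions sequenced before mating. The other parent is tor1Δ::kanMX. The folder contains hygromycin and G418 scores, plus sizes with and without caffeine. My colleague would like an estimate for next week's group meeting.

I paused at dsdAMX in the pedigree. If these progeny had been classified on D-serine, I would want PCR on every one, since those calls can go wrong much more often than antibiotic calls while parents and ratios still look fine. But that cassette was gone before the cross was made. What segregates at GLN3 is hphMX, and both loci were read on antibiotics, so I have no reason to single either out.

I'll use the plate scores as I normally would. I'll look over the controls and class counts, leave ambiguous spots unassigned, and run our customary PCR spot-check on about 30 strains from the four classes. Only a confirmed mismatch would make me type a whole locus.

For the estimate, I'll take the log ratio of each strain's size with caffeine to its size without. I'll regress that on tor1, gln3 and their product, allowing for assay plate. The product coefficient and its confidence interval are what my colleague needs, and next week is realistic.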